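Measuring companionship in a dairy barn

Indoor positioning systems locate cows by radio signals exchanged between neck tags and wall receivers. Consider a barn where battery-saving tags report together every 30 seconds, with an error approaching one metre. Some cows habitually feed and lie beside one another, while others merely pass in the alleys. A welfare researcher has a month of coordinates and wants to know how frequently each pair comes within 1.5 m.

Passing encounters can be recovered by fitting each cow's path with a continuous-time movement model and predicting all positions every second. Assign one to separations within 1.5 m and zero otherwise, then take the maximum in each 30-second interval. Sum these values by day.

It may seem that so many extra chances must raise every total. However, each path is smoothed without reference to its neighbour, and the positioning error is comparable to the contact distance. Cows recorded 1.3 m apart might be placed 1.7 m apart. Adjacent predictions are nearly identical, so the entire interval can be lost. Strangers have little to lose, whereas habitual partners can suffer a net decline.

The essential step is to compare every pair with its unsmoothed total. Classify links as gained, lost, increased or decreased, treating companions separately, and inspect fitted distances at observed contacts. Use the predictions for rare encounters, and present both totals where companions lose contacts.

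Accuracy in barns cannot be assumed. Vary the threshold and model, and thin a high-frequency recording that includes companions to count missed and false encounters.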